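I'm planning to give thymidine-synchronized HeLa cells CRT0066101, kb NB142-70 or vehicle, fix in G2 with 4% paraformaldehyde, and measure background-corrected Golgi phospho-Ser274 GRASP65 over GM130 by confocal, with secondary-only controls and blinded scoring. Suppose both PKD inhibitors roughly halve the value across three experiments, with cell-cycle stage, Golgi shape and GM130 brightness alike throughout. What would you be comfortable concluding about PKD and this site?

Let's start with the denominator. GM130 doesn't measure GRASP65, so could we be losing protein rather than phosphate? Both drugs would have to remove about half the Golgi GRASP65 while leaving its binding partner GM130 and Golgi shape unchanged. That is unlikely over a short treatment, though a total GRASP65 stain would settle it.

Next we ask what else the reagents do. Thymidine stresses replication, solvent can affect membranes, and paraformaldehyde can mask epitopes, but all arms share these, and cell-cycle stage matches. Any fluorescence from the aromatic inhibitors should largely wash out, and would tend to add signal rather than halve it.

Both compounds can also hit other kinases. However, their scaffolds differ, so at sensible doses their common target explains the matching effects better than a shared off-target does.

We can comfortably conclude that PKD activity supports Golgi GRASP65 Ser274 phosphorylation in G2 HeLa cells, with about half the signal sensitive to inhibition, assuming a phosphospecific antibody. We can't name an isoform or claim direct phosphorylation. Ser274 is a proline-directed site that suits MAP kinases and CDK1 much better than PKD, so PKD most likely acts upstream.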